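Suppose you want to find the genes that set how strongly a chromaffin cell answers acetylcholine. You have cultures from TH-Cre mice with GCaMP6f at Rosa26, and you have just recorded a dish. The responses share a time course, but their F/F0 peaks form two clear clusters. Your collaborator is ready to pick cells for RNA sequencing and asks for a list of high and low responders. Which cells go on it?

Plot those peaks against background-subtracted resting brightness, at matched settings, before choosing any. TH-Cre labeling can be patchy even at Rosa26, and barely fluorescent cells can give ratios around sevenfold smaller with normal timing, probably because autofluorescence pads the denominator. If your low cluster is the dim one, you risk sequencing cells sorted by indicator level. So compare responders only among similarly bright, well-labeled cells. The evidence here is slim, so confirm expression with GFP staining, and consider Sox10-Cre for more even labeling before you pay for libraries.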